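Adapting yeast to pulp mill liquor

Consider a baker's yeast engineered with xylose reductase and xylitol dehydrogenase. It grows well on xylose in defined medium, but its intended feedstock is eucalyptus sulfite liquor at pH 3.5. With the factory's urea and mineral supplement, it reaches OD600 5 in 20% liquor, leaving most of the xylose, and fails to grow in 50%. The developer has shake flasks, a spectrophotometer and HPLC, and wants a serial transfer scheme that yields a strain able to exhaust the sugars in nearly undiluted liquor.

Evolve most lines with richer nutrition than the factory will supply, and return to the factory medium for screening. Yeast consumes hexoses, then acetate, then xylose. An underfed culture that stalls partway is probably selected only for survival and a short lag. A well-fed culture can grow through the xylose phase, and some of its descendants retain that ability on cheap nutrients.

1. Establish six lines, four with 10 g/L yeast extract. Give the other two 5 g/L urea, 6 g/L KH₂PO₄, 6.6 g/L K₂SO₄, 0.5 g/L MgSO₄·7H₂O, vitamins and trace elements.
2. Begin in 10-20% liquor. Supply 20 g/L extra xylose below 30% liquor and 10 g/L from 30% to 50%. Include 50 mM potassium hydrogen phthalate, because pH rises as acetate disappears.
3. Inoculate each passage at OD600 0.1 or less, especially early on. Crowded cells endure inhibitors without having to adapt.
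4. Transfer when growth levels off, and confirm xylose depletion by HPLC. If a mineral line keeps ending low with xylose remaining, start a branch of it in yeast extract.
5. Strengthen the liquor whenever lag and final density cease to improve, aiming for about 90%.
6. Test isolates from every line in concentrated liquor with urea and minerals. Rank them on residual xylose and final biomass, and only then on lag.

The last step is essential, since some extract-evolved clones grow badly on minerals. It must be done in liquor, because a clone can use xylose in clean medium and still leave it untouched in the feedstock. Check tolerance again after installing a product pathway, and test any vitamin-free recipe separately.

Support for this scheme is limited to one strain and liquor. Nitrogen shortage is not the proven cause, as inoculum size and oxygen may also contribute. Keeping both alike across your lines will show what the supplement itself does.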